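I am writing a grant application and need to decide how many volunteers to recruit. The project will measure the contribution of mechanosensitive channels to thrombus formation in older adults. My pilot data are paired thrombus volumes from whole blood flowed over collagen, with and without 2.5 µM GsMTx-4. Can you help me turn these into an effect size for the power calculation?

Repeat the pilot with 1 µM NF449 in both arms, and power the project on the difference between NF449 alone and NF449 plus GsMTx-4. NF449 fully blocks P2X1, an ATP-gated channel that supports thrombus growth. Your GsMTx-4 dose weakens P2X1 calcium signals by roughly 40%, so the existing difference may exaggerate the effect you want and leave you with too few volunteers.

For every donor, express the volume lost on adding GsMTx-4 as a percentage of the NF449-only volume. Use the mean and spread of those percentages to plan recruitment.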